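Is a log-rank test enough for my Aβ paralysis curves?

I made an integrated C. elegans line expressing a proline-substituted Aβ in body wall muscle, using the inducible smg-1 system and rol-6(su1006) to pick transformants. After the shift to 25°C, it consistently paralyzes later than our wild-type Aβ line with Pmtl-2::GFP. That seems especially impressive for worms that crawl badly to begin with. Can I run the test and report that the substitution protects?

Your variant rolls and your control does not. You are treating that as a handicap, but in this assay Rollers take longer to paralyze than intestinal GFP strains with the same construct. You could get this ordering with no benefit from the proline at all. A log-rank test can tell you that the strains differ, but it cannot tell you why.

Here is what I would do, with the first step being the one you cannot skip.

1. Get a rol-6(su1006) strain expressing wild-type Aβ in your temperature-sensitive smg-1 background, and make it your comparator. Plain Rollers will not serve, because you need the timing of paralysis caused by Aβ.
2. Do a trial run for each marker you keep. Raise synchronized worms at 16°C, shift them to 25°C as L3 larvae, and check every two hours from 12 to 18 hours onward. Begin near 12 hours for GFP worms or you may miss their onset.
3. For the real assay, follow three populations of each genotype, adding up to more than 100 animals. Do that three times or more.
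4. Plot the proportion still unparalyzed and read T50, where it reaches one half. Report your variant's T50 minus the Roller comparator's T50 for each run.
5. Blot for Aβ roughly 24 hours after upshift. Quantify the full lane, monomer plus oligomers, relative to loading, since a line that expresses less can also look protected.
6. If you can, make an independent GFP version of your variant and test it against your existing control. Real protection should point the same way.

Nobody has established why Rollers are late. Muscle use or the recognition of paralysis might differ, and the observation rests on a handful of integrants from one lab. Check it by subtracting the GFP wild-type T50 from the Roller wild-type T50. Expect a positive number, but do not apply it as a correction to your variant.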